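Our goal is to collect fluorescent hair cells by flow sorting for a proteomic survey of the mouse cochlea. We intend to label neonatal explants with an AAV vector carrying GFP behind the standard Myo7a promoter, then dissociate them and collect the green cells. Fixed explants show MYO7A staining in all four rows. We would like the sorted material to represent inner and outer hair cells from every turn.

Replace the Myo7a promoter before packaging the vector. One option is CAG, a floxed stop, GFP and polyA, applied to explants from Gfi1-Cre mice.

The reason emerges from how a sorted sample forms. For each cell population:

Cells collected = cells recovered × fraction transduced × fraction of those bright enough to sort.

A representative sample needs that last factor to be similar across populations. Antibody staining cannot establish this, since it pools MYO7A isoforms, while the promoter tracks the canonical isoform alone. Its activity is high in inner hair cells, low in apical outer hair cells and near zero in basal ones, whose MYO7A seems to arise from another start site. A factor near zero makes the product near zero even with good delivery, so the proteome would lean toward inner hair cells.

Viral versions of this promoter behave inconsistently in outer hair cells, making the exact bias uncertain. The replacement also needs testing. On the planned sorting day, image intact explants at fixed settings, and score GFP-positive fractions and GFP divided by MYO6 for both cell types in each turn.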